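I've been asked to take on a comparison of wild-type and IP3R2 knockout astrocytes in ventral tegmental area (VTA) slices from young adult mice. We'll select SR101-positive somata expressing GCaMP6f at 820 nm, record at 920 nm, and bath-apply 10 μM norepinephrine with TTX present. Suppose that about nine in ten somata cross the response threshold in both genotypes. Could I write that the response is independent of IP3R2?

The obvious objection is that we'd only notice active cells, but selection at 820 nm doesn't depend on calcium, so that is covered.

What bothers me more is reducing a graded quantity to pass or fail. A pathway can lose most of its output and still pass, provided that something else supplies enough to reach the cutoff.

In these cells the remainder probably comes from other IP3 receptors. Knockout somata can hold a modest, sustained rise where wild types produce oscillations about three times as high. Both count as responses, so I could be declaring independence from the receptor that accounts for most of the amplitude. Matching percentages would show only that some response survives without it.

The knockout evidence is narrow, and labs don't even agree on wild types: 10 μM can recruit nearly all somata, yet elsewhere four times that does nothing evident, for reasons unknown. I'll therefore establish a reproducible wild-type response on our rig first. Then I'll compare maximum ΔF/F0 and area under the curve over the minute following onset, with F0 taken before the drug, and inspect the traces for a change from oscillations to plateaus before writing anything about dependence.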